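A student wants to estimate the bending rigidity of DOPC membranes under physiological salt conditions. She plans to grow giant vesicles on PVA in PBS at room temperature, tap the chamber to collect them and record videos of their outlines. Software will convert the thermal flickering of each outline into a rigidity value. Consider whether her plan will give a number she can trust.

1. What would a hasty estimate get wrong? It would treat membranes pressed against neighbors as freely fluctuating. In PBS, DOPC grows on PVA as crowded, attached hemispheres, which tapping releases in clusters.

2. Could she sonicate them apart? She should not, because a few seconds increases defects and strengthens the very fluctuations she is measuring.

3. What should she do instead? She should swell a light film (5 µl of 1 mg/ml over a 22 mm circle), gently pipette 200 µl up and down just above it without tapping, and analyze isolated vesicles.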